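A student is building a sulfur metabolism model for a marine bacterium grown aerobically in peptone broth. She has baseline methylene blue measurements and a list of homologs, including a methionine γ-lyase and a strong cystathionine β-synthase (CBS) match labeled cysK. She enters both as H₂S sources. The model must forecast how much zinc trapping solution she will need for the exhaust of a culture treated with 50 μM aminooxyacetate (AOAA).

Question 1. Which model entry needs correcting?

Answer. CysK resembles CBS but consumes sulfide to make cysteine. She should write net release = lyase production − CysK consumption, retaining the second term even in rich broth.

Question 2. How does that change the forecast?

Answer. AOAA probably shrinks the consumption term, so she should provide extra trapping capacity. Her original model would predict needing less.

Question 3. How much extra is needed?

Answer. She must measure it, because the mechanism is inferred from one species. Small treated and untreated cultures, assayed for sulfide per unit cell density, will give a starting ratio.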